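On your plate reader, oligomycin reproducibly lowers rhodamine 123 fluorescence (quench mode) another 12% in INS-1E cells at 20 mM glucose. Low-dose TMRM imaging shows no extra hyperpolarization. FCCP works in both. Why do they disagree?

Most likely the extra drop is a rhodamine artefact. Quench mode assumes that mitochondrial fluorescence stays constant while cytosolic dye changes. In INS-1E cells, oligomycin can dim the mitochondria themselves, and since they supply most of the light, this reproducibly mimics hyperpolarization. FCCP only proves that both dyes detect a large depolarization.

A plate reader cannot separate these signals, so image rhodamine at 60x, measuring mitochondria and nuclear regions they never enter. Nuclear dye tracks the cytosol and should rise with FCCP. If oligomycin dims mitochondria while nuclei stay flat, trust TMRM.

If nuclei dim too, TMRM may be responding too slowly. Equilibrate 5 to 10 nM for two hours, keep it in every solution, and follow oligomycin for 20 to 30 minutes. Measure the mitochondrial-to-nuclear intensity ratio, which responds faster and largely cancels plasma membrane effects. If FCCP briefly brightens whole cells, TMRM is quenching, so lower the dose.

Alternatively, the plate signal could reflect dye loss or cells lifting during addition. Run matched vehicle wells, and add oligomycin after FCCP. A similar drop in either points to an artefact, but flat controls do not exclude mitochondrial dimming.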